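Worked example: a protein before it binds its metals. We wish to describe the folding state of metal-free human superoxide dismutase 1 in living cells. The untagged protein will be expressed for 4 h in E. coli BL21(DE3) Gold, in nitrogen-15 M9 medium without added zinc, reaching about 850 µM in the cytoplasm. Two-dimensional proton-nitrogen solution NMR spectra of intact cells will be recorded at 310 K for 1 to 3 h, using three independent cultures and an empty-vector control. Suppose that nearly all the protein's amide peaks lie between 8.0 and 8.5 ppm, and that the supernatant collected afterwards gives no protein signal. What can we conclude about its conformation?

Amide peaks crowded between 8.0 and 8.5 ppm suggest disordered chain to me. The clean supernatant places that chain inside the cells, and the empty vector accounts for background labelling. But I need to ask whether every part of the protein has an equal chance of being seen.

I picture a new SOD1 molecule leaving the ribosome. It finds little zinc, and the reducing cytoplasm keeps its disulfide open, so it is probably mostly monomeric. It can still form its beta barrel, while its long metal-binding and electrostatic loops remain mobile. Throughout expression and acquisition, it bumps into and briefly sticks to macromolecules present at roughly 300 g/L. Barrel amides must tumble with the whole protein and whatever it touches, whereas loop amides move independently and stay sharp.

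Would that bias be large enough? Even a severalfold slowing makes a 16 kDa protein relax like one of roughly 50 to 100 kDa, enough to bury its dispersed peaks in an ordinary in-cell spectrum, even at 850 µM. A folded barrel with floppy loops would then look much like an unfolded chain. Reduced, metal-free SOD1 is also only marginally stable at 310 K, so some molecules may really unfold during hours in a packed, oxygen-starved tube. Even a minority of those could dominate the visible signal.

I can conclude that the intracellular protein includes disordered regions or molecules, but not that it is wholly unfolded. My likeliest reading is a partly folded protein whose barrel is invisible. I would gently lyse the same cells, keeping the sample reduced and free of available zinc, and compare the spectrum with purified, reduced apo-SOD1. Dispersed peaks appearing on lysis would support a hidden folded core, especially if the in-cell peaks match the loops and lack the signals expected from unfolded barrel residues.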